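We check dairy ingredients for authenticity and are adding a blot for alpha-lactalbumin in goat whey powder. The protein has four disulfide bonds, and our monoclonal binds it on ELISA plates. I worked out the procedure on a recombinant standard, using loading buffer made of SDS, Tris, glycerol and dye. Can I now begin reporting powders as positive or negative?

Your only successful blot so far used recombinant protein, so a negative powder would be uninterpretable. Natural Ara h 2 from roasted peanuts, for instance, can be invisible to monoclonal 1C4 unless reduced, although recombinant versions appear regardless. Whether your antibody behaves similarly is unknown, and neither plate binding nor four disulfides settles it. Divide a known positive whey sample, give half 75 mM DTT, and heat both portions for 10 minutes at 95 °C. Blot them in separated lanes, then write the treatment that detects the whey protein into your procedure.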